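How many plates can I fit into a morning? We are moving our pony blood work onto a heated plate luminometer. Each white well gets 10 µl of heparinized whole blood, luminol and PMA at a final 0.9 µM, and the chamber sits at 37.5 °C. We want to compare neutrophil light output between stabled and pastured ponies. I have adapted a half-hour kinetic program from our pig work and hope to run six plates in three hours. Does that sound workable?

Expect two plates at most, because each needs at least 90 minutes. Pig blood peaks at about 10–15 minutes, but equine whole blood under your conditions peaks at around 50–60. Your program would stop while the wells were still brightening. You would underestimate both peak and total output, and a slow pony would look like a weak one. Moving to wells gives you no reason to expect the delay to disappear.

Set the reader to measure every 5 minutes for 90 minutes or more, with a buffer control for each pony. Stagger the bleeding so that every sample starts within 30 minutes of collection, and divide the readings by neutrophil counts from the same draws. To gain throughput, put more ponies on each plate.

Evidence for the equine timing is limited, and assay conditions may explain part of the delay, so try a few ponies before booking the instrument. Plot every well and look for a clear decline in the stimulated ones. If a maximum lies among the final readings, lengthen the program.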